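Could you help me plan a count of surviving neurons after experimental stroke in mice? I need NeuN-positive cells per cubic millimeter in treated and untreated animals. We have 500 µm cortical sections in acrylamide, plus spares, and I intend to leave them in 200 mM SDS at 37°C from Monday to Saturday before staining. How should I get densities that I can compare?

Shorten the clearing first, or unlabeled neurons will be scored as lost. Expect optimal staining after one to two days and reduced reach by day three, probably from damaged epitopes, even when DAPI looks fine. Reports elsewhere are mixed, so test spares from both groups at one, two and three days. Stain for 18–24 hours, image with fixed settings, and find where NeuN intensity minus background falls to half its peak. Take the time giving deep, bright labeling, however cloudy the tissue. Count only after confirming that your full-length stain reaches the center.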